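A botanist freezing a feeding aphid would naturally pour liquid nitrogen straight onto it. Yet the stream tends to knock the insect away, pulling out the mouthparts that mark which leaf cell it had reached.

A surface chemist likewise trusts a carbon coating that was intact before use. Large doses of ionic liquid can push it aside, leaving droplets on the support beneath. In both cases, arriving liquid rearranges what was to be measured.

**Worked case**

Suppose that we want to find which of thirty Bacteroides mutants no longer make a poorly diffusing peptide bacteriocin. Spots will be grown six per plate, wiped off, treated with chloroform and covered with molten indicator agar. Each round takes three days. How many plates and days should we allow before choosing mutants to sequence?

Here too, a flow crosses something lightly held and may relocate it. The overlay corresponds to the nitrogen or ionic liquid, and surface peptide to the aphid or carbon. Displaced peptide, however, remains active, so it could clear an inactive mutant's footprint and hide the very strain we want.

These peptides can inhibit in streaks and patches far from their source, probably carried by the pour, so the schedule must include testing mutants alone. Since most will probably remain active, any shared plate could be ambiguous. Allow thirty single-mutant plates, plus parent and producer-free controls, and inspect each entire lawn. Repeat the apparent negatives before sequencing, for six days in all.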